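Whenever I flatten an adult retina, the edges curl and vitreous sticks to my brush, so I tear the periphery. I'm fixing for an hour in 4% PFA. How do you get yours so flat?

The trick is to get the vitreous off before flattening, since it both grabs the brush and pulls the edges inward. Your hour in PFA is reasonable. Assuming these are mouse eyes, fix for 10 to 15 minutes, remove the cornea and lens, then finish fixing as an eyecup.

Working under PBS, trim just behind the ciliary body, where the vitreous is most firmly anchored. Lift the remaining gel out with fine forceps, gripping only the clear strands. Low, angled lighting makes them easier to see. Then make four radial cuts about two-thirds of the way to the optic nerve head, adding a small nick in any petal that still cups.

Move the retina with a cut-off transfer pipette into a drop on the slide, ganglion cell side up. Unfold the petals while they're wet, then wick away the liquid so that surface tension flattens them. Add mountant before the tissue dries, and support the coverslip with thin spacers.

If it still curls, lay it photoreceptor side down on a black nitrocellulose filter, which grips it through staining. This works best with fresh or lightly fixed tissue, so shorten fixation to 20 to 30 minutes if your antibodies allow. For stubborn vitreous, try a brief hyaluronidase treatment on a spare retina first.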